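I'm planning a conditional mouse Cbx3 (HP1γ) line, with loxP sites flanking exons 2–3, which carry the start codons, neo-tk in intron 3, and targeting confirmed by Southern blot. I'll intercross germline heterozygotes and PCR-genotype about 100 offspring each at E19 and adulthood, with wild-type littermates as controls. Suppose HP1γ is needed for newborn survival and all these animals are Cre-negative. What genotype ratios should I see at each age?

Without Cre, exons 2–3 remain, so my starting expectation is 1:2:1 at both ages. But that assumes the targeted allele works normally, and it still carries neo-tk inside the transcription unit. Such a cassette brings a promoter, polyadenylation signals and cryptic splice sites that can truncate or misroute the Cbx3 transcript. With the cassette so early in the coding sequence, those products would make no useful HP1γ. A correct Southern blot says nothing about this.

Would the loss be large enough? A modest reduction might be tolerated, but retained intronic cassettes often produce severe hypomorphs or effective nulls. The severity needs measuring, but I think substantial loss is the better bet. Heterozygotes could look normal, and a requirement beginning at birth would spare the fetuses.

I would therefore expect about 25 wild type, 50 heterozygotes and 25 homozygotes at E19, but few or no adult homozygotes, giving roughly 33:67:0 per hundred, even without Cre. I would blot E19 homozygotes for HP1γ and genotype any dead newborns. To get a true conditional line, I would flank neo-tk with FRT sites and remove it with Flp, which should restore 1:2:1 at both ages.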